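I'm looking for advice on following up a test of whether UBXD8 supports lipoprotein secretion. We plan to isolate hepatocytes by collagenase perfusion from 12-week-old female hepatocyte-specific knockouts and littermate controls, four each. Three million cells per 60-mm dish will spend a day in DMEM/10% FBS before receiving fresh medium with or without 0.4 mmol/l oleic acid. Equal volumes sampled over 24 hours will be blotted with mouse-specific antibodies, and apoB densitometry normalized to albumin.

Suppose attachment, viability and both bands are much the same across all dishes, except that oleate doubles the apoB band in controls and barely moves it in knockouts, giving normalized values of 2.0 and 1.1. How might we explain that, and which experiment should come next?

Your denominator is the first thing to consider, since a knockout that changed albumin output could distort the ratio. Here, though, albumin would have to rise about 1.8-fold specifically in oleate-treated knockouts. Your albumin bands are steady, and the difference is already present in raw apoB from equal volumes. Serum proteins are also an unlikely explanation, given mouse-specific antibodies and the same FBS throughout.

I would read this as UBXD8 being needed for the oleate-driven increase in apoB output, with basal secretion largely spared. Oleate normally supplies triglyceride that lipidates apoB and rescues it from degradation. Knockouts may make or deliver that lipid poorly, or fail to export the assembled particles.

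Next, run a 35S-methionine pulse-chase in both genotypes with and without oleate, immunoprecipitating apoB from cells and medium and resolving B100 from B48. Reduced initial labelling would suggest lower synthesis, loss of total label would indicate degradation, and persistent cellular label would indicate an export block. Include a proteasome inhibitor arm, and follow labelled glycerol into cellular and secreted triglyceride in parallel dishes. Normal triglyceride synthesis with poor secretion and no oleate rescue of apoB would support defective lipidation, which is my leading guess.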